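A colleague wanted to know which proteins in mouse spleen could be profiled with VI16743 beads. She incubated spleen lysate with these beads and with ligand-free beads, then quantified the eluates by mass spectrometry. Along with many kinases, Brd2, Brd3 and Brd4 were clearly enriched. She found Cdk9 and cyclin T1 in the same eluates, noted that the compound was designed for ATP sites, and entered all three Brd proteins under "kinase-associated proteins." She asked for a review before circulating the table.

The pulldown is sound, but those three entries should read "putative direct binder, probably through its bromodomains; indirect capture not excluded."

Kinase inhibitors can occupy bromodomain acetyl-lysine pockets, even without a recognizable acetyl-lysine mimic. Chemically diverse inhibitor beads enrich BRD2, BRD3 and BRD4 together, and VI16743 is among them. Finding Cdk9 adds little, because broad-spectrum beads capture it anyway. Her strongest clue is the enrichment of Brd2 and Brd3. Both lack the C-terminal motif through which Brd4 recruits Cdk9-cyclin T, so that interaction does not explain them.

The evidence for VI16743 is enrichment alone, so she should test the label in her spleen lysate. She needs separate dose series of free VI16743, a BET bromodomain inhibitor such as JQ1, and a selective CDK9 inhibitor. Free VI16743 will show only specificity, since partners leave with their targets. If JQ1 removes the Brd proteins and they stay when Cdk9 is displaced, direct binding is supported. Any protein that instead tracks Cdk9 under the selective inhibitor can go back under her original heading.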